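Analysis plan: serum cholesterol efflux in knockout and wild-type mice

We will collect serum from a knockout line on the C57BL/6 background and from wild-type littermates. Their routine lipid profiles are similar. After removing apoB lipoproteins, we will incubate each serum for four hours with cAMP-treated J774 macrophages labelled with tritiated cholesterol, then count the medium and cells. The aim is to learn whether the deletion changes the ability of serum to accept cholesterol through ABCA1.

The study will be sized for an ABCA1 component of about 1 percentage point, with a likely range of 0-2, within a total efflux of 10-12%. Mature HDL collects cholesterol mainly by other routes. Reading the total as an ABCA1 measure, as is often done with human serum, could therefore overstate that pathway severalfold. Each serum must also be tested on untreated cells.

1. We will precipitate apoB lipoproteins with 0.4 volumes of 20% PEG 8000 and use the supernatant at 2.8%, equivalent to 2% serum.
2. Labelled cells will spend 16-18 hours with or without 0.3 mM cpt-cAMP. Each serum will then go on at least three wells of each condition for four hours.
3. Percent efflux will be 100 × medium counts / (medium + cell counts), less the serum-free blank for that condition.
4. The primary outcome, our proxy for ABCA1, will be efflux with cAMP minus efflux without it. We will report it in percentage points beside both totals and retain negative values.
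5. Its standard error will be sqrt(s1²/n1 + s2²/n2), where s and n are each condition's standard deviation and well count. Triplicates with standard deviations of 0.5 points give about 0.4 points, nearly half the anticipated signal.
6. Pilot variation will set well and animal numbers, allowing for a genotype effect below 1 point. Animals will be the replicates when genotypes are compared.

Lipid-free apoA-I will serve as the induction control, and its efflux should rise severalfold with cAMP. If it does, serum differences near zero will be accepted as valid. Matching totals will not be taken as evidence of matching ABCA1 components.

The planning range rests on limited evidence, so our paired pilot measurements will replace it if they disagree. We will not rely on it if the knockout proves to have substantially altered HDL.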